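# Rule out body heat before crediting immunity for a mutant's failure in mice

A fungal glycosylation mutant can grow normally at 37°C yet barely grow on agar at 38°C. Healthy mice approach that temperature nightly, rising from about 36.5°C by day, and the immunosuppressant cyclophosphamide cools them by about 1°C within a day. Normal growth at 37°C plus rescue by cyclophosphamide therefore does not establish immune control.

For such a mutant, your best bet is that body heat restricts growth, with cooling the likely reason for rescue. Expect cyclophosphamide to restore its lung burden fully, and expect no rescue from depleting most alveolar macrophages or most circulating neutrophils. This is not a like-for-like comparison: cyclophosphamide suppresses immunity more broadly, so loss of overlapping defenses could also be responsible.

This pattern holds for a *Histoplasma capsulatum pmt2* mutant in early lung infection of C57BL/6 mice, with cyclophosphamide at 150 mg/kg intraperitoneally. Knocking down some, but not all, related enzymes causes similar heat sensitivity. Check before relying on cyclophosphamide rescue with other microbes, hosts, doses or infection sites.

1. Compare parent, mutant and complemented strains at both 37 and 38°C, adding 36°C to bracket the normal mouse range. Use dilution spots on agar and growth curves in broth, where the defect can be milder. Verify the medium's temperature with a calibrated probe, aiming for ±0.2°C.

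2. Divide the mutant's growth rate by the parent's at each temperature, across at least three independent runs. The parent also slows with heat, so look for a falling ratio that complementation corrects.

3. Measure core temperature in drug-treated and vehicle-treated mice, day and night, before and throughout infection. Daytime readings miss the peak.

4. Calculate each treatment group's deficit as mean log10 parent burden minus mean log10 mutant burden. A smaller deficit with treatment shows rescue but does not identify its cause.

If you need to establish why a heat-sensitive mutant is rescued, first try warming drug-treated mice to match control core temperatures. Rescue that disappears supports cooling, while rescue that persists supports immunosuppression or another drug effect.

Targeted depletion is a workable way to test individual cell types, provided you confirm that it removes them and leaves temperature unchanged. When the mutant's relative growth and viability stay constant across the measured body temperatures, cooling is an unlikely explanation and the usual immune interpretation remains reasonable.

By default, test growth at 38°C alongside 37°C before infecting mice, record their temperatures day and night, and treat a mutant that selectively fails at 38°C as probably limited by body heat.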